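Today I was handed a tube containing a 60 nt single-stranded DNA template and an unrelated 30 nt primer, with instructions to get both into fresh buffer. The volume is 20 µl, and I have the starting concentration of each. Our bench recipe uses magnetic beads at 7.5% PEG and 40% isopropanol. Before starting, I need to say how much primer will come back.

Most people would trust that much alcohol, but I would lose nearly all the primer. Binding depends steeply on length: half recovery takes about 39% isopropanol near 60 nt and 53% at 30 nt. I will use 54.5% and expect a little over half back.

Holding PEG at 7.5% makes my total volume 20/(0.625 − 0.545), or 250 µl. That requires 94 µl of beads (20% PEG, 2.5 M NaCl) and 136 µl of isopropanol. Our beads may differ, so I will first measure recovery of the primer alone.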